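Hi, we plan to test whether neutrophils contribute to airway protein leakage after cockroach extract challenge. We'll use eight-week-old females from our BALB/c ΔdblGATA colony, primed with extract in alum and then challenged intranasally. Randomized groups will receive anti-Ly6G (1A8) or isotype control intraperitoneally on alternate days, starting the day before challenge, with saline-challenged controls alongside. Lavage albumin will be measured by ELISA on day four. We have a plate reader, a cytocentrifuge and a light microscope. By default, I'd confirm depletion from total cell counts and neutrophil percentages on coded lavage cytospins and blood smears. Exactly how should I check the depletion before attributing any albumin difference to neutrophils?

We need to show that neutrophils were scarce in the airway while albumin was leaking, so let's ask how the slides could mislead us. Cockroach extract after alum priming normally recruits many eosinophils, and mouse eosinophils can have ring-shaped or lobed nuclei that resemble those of neutrophils on a poorly stained cytospin. But our ΔdblGATA mice essentially lack eosinophils, which removes that confusion. Bound 1A8 can also mask Ly6G and make surviving neutrophils disappear from a flow cytometry gate, but it cannot hide a nucleus from a light microscope.

Next, the marrow responds to depletion by releasing immature neutrophils, which we might mistake for monocytes. Most have recognizable band or ring nuclei, so an ordinary differential that includes these forms will catch them. Percentages could also shift simply because other cells accumulate, but multiplying by total counts takes care of that. And although blood depletion need not mean airway depletion, we are sampling both.

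That leaves timing. Neutrophils could have entered early and gone by day four, making an incomplete depletion look complete. However, dosing begins before challenge, 1A8 generally works well in young BALB/c mice, and escape tends to develop later in treatment, so day four is a reasonably demanding test. Any missed early influx would also tend to shrink an albumin difference, so it would matter mainly for interpreting a null result.

The risk of falsely confirming depletion is low, and we can go ahead with the default. At the day-four harvest, we count total cells in consistently recovered lavage and in blood, score about 300 cells per coded cytospin and 100 to 200 per smear, and calculate absolute neutrophil numbers, including band and ring forms. A marked fall relative to challenged isotype controls, toward saline levels in lavage and with mononuclear cells broadly preserved, supports attributing reduced albumin to a neutrophil contribution.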